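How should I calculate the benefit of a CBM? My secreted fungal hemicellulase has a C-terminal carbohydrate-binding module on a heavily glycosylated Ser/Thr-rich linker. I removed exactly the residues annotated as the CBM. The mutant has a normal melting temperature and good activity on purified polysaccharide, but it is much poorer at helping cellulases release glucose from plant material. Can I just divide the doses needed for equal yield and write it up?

You need one more construct first. Your mutant has lost its CBM, but it has also acquired a free-ended glycosylated linker. Such proteins can perform worse on biomass than the catalytic domain alone, so your division could exaggerate the benefit severalfold. Neither of your quality checks excludes this. Nonspecific sticking of the linker is one possible explanation, though it is unproven.

1. Produce three proteins in one host: the wild type, your present mutant, and a core lacking both CBM and linker.

2. Choose the core's endpoint from a homologous structure or a model. Keep the entire last helix and a few more residues, stopping before the Ser/Thr run. Cutting even slightly into the domain can cost several degrees of stability.

3. Get melting temperatures for the set and hydrolyse well under the lowest. Add residues back if the core does not survive your assay conditions.

4. Determine molar activities on both the purified polysaccharide and the plant material, as the rankings can differ. Dose in moles rather than activity units.

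5. Hold the cellulases constant and vary each protein at least a hundredfold, with plenty of low doses. Interpolate the dose D giving a chosen glucose yield at one time point. Do this for several yields and estimate uncertainty from replicates, because ratios become unreliable near the plateau.

6. Calculate net benefit = D(core)/D(wild type) and linker effect = D(mutant)/D(core). Multiplying them returns the number you were going to publish.

A linker effect of about one means either control tells the same story. If it is convincingly larger, present both ratios with the net benefit first. Describe that as the benefit of the CBM together with its linker, since neither truncation separates them cleanly.

The evidence here is limited and mixed, and some linkers are harmless or even useful. Test yours with the substrate, cocktail and solids content you care about, particularly as high solids can reduce a CBM's advantage.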